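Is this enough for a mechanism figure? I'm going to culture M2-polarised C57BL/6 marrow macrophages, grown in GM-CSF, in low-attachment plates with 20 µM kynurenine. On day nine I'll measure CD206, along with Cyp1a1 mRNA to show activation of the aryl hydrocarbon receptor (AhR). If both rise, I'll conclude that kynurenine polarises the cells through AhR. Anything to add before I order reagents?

Best answer: Your design assumes that the molecule you pipette in is the one acting nine days later. Cells run metabolites through enzyme chains, and each product may have its own target. The original can switch on its familiar receptor while a descendant independently produces the phenotype, so two rising readouts needn't be connected.

Macrophages turn kynurenine into quinolinate. Your Cyp1a1 signal could be entirely real and still lead you to draw the wrong arrow to CD206.

That slow increase is probably mediated by quinolinate. In the best-supported model, it is released and stimulates NMDA receptors, Foxo1 is lost, and PPARγ is freed to raise CD206. A role for AhR hasn't been excluded, but test conversion first. Order quinolinate and the kynurenine 3-monooxygenase inhibitor UPF648. Set up vehicle and each metabolite at 20 µM, all with and without inhibitor, and add a day-six harvest. Check by mass spectrometry that the block lowers quinolinate. Expect quinolinate to act earlier and to work despite the inhibitor, while kynurenine loses activity. If so, aim your receptor experiments at NMDA receptors.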